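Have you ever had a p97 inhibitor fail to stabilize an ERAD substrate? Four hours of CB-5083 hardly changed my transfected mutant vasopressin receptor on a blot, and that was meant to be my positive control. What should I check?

Yes, that can happen with real ERAD substrates. My best bet is that four hours adds little to a large existing pool. I'd check these in order:

1. Measure turnover with a 0, 2, 4 and 6 hour cycloheximide chase, with and without CB-5083. Transfect less DNA, since overexpression can saturate ERAD, leaving little turnover to block. Diluting a CMV plasmid may still overload individual cells, so if the receptor stays stable, repeat with a promoter that is weaker in your line, such as SFFV U3 in HeLa.
2. Confirm drug activity by blotting for K48-linked ubiquitin and CHOP. If neither rises, try fresh stock at 2.5 to 5 µM.
3. Look for aggregated receptor in the pellet and stacking gel. Warm samples in SDS buffer at 37°C instead of boiling.
4. Compare 10 µM MG132 with 100 nM bafilomycin, since some receptor mutants escape the ER and reach lysosomes.

If the receptor still won't respond, use TCRα or NHK antitrypsin as your control.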